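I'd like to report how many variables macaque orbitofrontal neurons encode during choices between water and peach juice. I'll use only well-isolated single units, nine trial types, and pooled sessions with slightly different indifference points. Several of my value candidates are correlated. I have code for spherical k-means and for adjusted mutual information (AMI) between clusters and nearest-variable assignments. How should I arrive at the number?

The usual fear is that an electrode mixes several neurons, but your isolation criterion covers that. The harder part is counting categories that resemble each other, because an analysis that cannot separate two things returns one. In DNA assembly, identical vector copies collapse together, disguising a clone with two inserts as an ordinary one.

Your correlated candidates may suffer similarly. Their clusters start close, and varying indifference points probably spread them into each other. With AMI's penalty on extra variables, the top score would tend to make the code look simpler than it is.

Report that peak as a conservative count. Get your main estimate from regression, adding variables until the next explains less than another 5% of responses. Use AMI for the separate question of which ones fit, giving the best subset at each size.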